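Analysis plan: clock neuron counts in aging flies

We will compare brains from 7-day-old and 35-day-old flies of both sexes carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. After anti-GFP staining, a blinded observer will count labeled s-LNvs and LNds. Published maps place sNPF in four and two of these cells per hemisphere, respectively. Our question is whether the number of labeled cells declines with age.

We will assume a baseline near zero in females and below 0.5 cells of each class per hemisphere in males. This driver rarely labels these neurons detectably, even with stained 40xUAS reporter, so using the peptide map as the baseline would make ordinary brains look depleted.

Because that expectation has slim support and may differ between lines, we will first score GFP in young flies of each sex, within cells identified by Timeless and PDF. If labeling is near zero, leaving no decline to measure, we will change drivers before aging any flies.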